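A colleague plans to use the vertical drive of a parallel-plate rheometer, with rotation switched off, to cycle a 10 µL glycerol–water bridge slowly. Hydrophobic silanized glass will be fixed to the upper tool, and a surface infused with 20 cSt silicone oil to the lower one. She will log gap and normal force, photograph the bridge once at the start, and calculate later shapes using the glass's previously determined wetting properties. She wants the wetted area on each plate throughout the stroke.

The drive is suitable, but the single photograph should become a continuous recording. The calculation assumes that the glass keeps its earlier properties, and it does not once oil has traveled up the bridge.

The angle on the glass then covers a wider range than between oil-free plates. It varies steadily with gap instead of leveling off at advancing and receding values. The upper contact line hardly moves, and the lower end does most of the sliding at nearly one angle. A calculation that releases the upper edge at its dry limits can therefore assign area changes to the wrong plate. Making both plates slippery in the calculation also understates the range on the glass.

The force channel is no safeguard, because this widening comes without large swings in force.

I would revise the plan as follows:

1. Place a level camera and backlight across the gap, with both contact lines in view, and image a length standard.
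2. Synchronize the frames with the rheometer's gap record.
3. Run a reference with oil-free silanized glass on both tools, at the intended volume and speed.
4. Install the infused surface, load a fresh drop and record several slow cycles.
5. Measure the angle through the liquid and the contact radius r at each plate in every frame.
6. Plot each against gap, separating opening from closing, and compare the glass range with the reference.
7. For circular contacts, calculate each wetted area as πr², using that plate's own radius.

The widening may come from an oil ridge holding the edge, from an oil film reducing the bridge's surface tension, or from both. These images are not a test between those ideas. They do capture the different behavior of the two ends, although shape predictions built on them remain untested against those built on dry angles.

She should go ahead with the camera running and take both areas directly from the images.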